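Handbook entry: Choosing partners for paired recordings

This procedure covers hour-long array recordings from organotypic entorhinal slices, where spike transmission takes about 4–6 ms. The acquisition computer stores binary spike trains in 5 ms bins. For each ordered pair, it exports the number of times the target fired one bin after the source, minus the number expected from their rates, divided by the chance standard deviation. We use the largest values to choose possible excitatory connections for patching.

1. Sort the exported values from highest to lowest as usual. Extra screening for anticorrelation is needed with mutual information or transfer entropy, which also give high scores when a spike predicts silence. Our export subtracts expected from observed counts, so those pairs already fall below zero and cannot crowd the top.
2. Keep the one-bin lag. Excitatory pairs can appear negative when their delay spans about two bins or more, but transmission in this preparation matches the interval being scored.
3. Set the cutoff using simulated networks with comparable firing and known connections. Count how many pairs are selected at the precision you need, since a large standardized count alone does not give the probability of a synapse.
4. Patch the pairs above that cutoff, starting with the strongest. Common input can create excess coincidences, so each connection needs direct confirmation.
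5. Record the remaining pairs as unresolved. An unused synapse leaves no excess, and a negative value does not establish inhibition.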